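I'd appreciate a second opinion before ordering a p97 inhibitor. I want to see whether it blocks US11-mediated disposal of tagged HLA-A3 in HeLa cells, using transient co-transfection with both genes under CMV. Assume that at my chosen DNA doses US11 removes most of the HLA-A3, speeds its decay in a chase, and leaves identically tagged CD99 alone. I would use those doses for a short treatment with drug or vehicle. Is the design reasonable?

Yes, it is. A CMV-driven substrate needs another look when it barely responds to US11, since high class I expression in HeLa can disguise sensitivity as resistance. On your assumptions, most of the HLA-A3 already disappears, the chase confirms turnover, and the unrelated protein is spared. You have strong, specific degradation and ample room to see an inhibitor reverse it.

Set up cells with and without US11, and split each set between drug and vehicle. Add the compound shortly before labeling and keep it present throughout. Label for 30 minutes, then collect at 0 and 45 minutes of chase. For each condition, express the remaining heavy chain as a fraction of its own starting signal, because p97 inhibition can stress the ER and reduce protein synthesis. Carry CD99 along and check that the cells stay viable. If the drug narrows the gap between the US11 and control samples by preserving HLA-A3, it is inhibiting US11-dependent turnover.

Keep both CMV constructs at the chosen doses and proceed with the inhibitor experiment.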